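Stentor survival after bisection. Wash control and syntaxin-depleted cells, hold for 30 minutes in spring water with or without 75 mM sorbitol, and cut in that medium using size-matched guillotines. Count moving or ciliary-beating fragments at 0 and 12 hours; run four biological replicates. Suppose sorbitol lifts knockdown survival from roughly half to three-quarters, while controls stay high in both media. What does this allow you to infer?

Let's picture what a cut cell faces. In spring water, its cytoplasm is more concentrated than its surroundings, so it must seal the wound while continuing to expel incoming water. Adding 75 mM sorbitol removes much of that gradient. Here, knockdown mortality falls from about a half to a quarter.

Could sorbitol simply make the cut gentler by shrinking the cells? We've size-matched the guillotines, so a large geometric difference is unlikely, provided the matching holds after the 30-minute soak. Draining swollen vacuoles beforehand might help too, but that would itself be osmotic relief.

Could we be miscounting survival? A dying fragment can beat its cilia briefly, but hardly for 12 hours after disintegrating, and counting ciliary beating keeps us from scoring stationary survivors as dead. A 25-point gain would require substantial misclassification specific to sorbitol-treated knockdowns, which is unlikely.

We should also ask whether knockdowns would die without cutting. For that to explain everything, a large fraction would have to die within 12 hours in their ordinary medium. That seems unlikely for cells maintained through knockdown, and an uncut dish would check it easily.

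So we can infer that sorbitol partially rescues survival after bisection, supporting the idea that osmotic stress contributes to the knockdown's deaths. We can't tell whether the syntaxin acts in water expulsion, membrane resealing or both, because reducing influx would ease either defect. Nor can we say the benefit is unique to knockdowns, since controls have little room to improve.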